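In T cells from a patient lacking the protein SAP, editing its gene, SH2D1A, with a donor template carrying a promoterless coding sequence (cDNA) followed by GFP with its own EFS promoter turns about half the cells green without restoring SAP. Counting green cells as corrected therefore reports success where the repair has failed.

This happens whether the cDNA ends in a standard polyadenylation (polyA) signal or a fragment of its native 3′ untranslated region. One possible explanation is that the reporter's promoter suppresses the native promoter that should drive the cDNA. Faulty integration is less likely, because the same targeting sequences (homology arms) work in other donors.

At SH2D1A, link the cDNA to GFP with a P2A peptide, which yields both proteins from one transcript. Use codon-optimised cDNA without its stop codon, then P2A, GFP, the WPRE expression element and an SV40 polyA, between 850 bp homology arms. Include no internal promoter. With AAV6 vector delivery and a TALEN nuclease cutting near the start codon, this design restores normal SAP levels in nearly half the cells. The green fraction matches the SAP-positive fraction.

Whether the failure extends to other genes, promoters, markers or cell types isn't established. Wherever the reporter has its own promoter and the cDNA relies on the native one, run a small pilot first.

Use cells that lack the protein but would normally express it, since existing protein can hide failure. Deliver the donor with and without the nuclease, and include healthy and unedited controls. After about five days, measure the reporter and stain for the protein by flow cytometry.

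1. If the reporter-positive and protein-positive fractions match, depend on the nuclease, and show healthy protein levels per cell, keep the design.
2. If the reporter signal is similar without nuclease, suspect unintegrated donor and measure again later.
3. If the reporter depends on the nuclease but protein is missing or low, sort reporter-positive cells. Quantify integration by digital PCR, with one primer outside the homology arm and one inside the cDNA. If correct junctions are rare, fix the targeting. If they are common, try the P2A design and stain again.

Recheck the protein if you later remove P2A-GFP, for example for clinical use.

A reporter with its own promoter remains suitable for measuring delivery or enriching knockouts, where no cDNA needs to be expressed. When your goal is to restore a protein, count reporter-positive cells as corrected only after staining shows that the two agree.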